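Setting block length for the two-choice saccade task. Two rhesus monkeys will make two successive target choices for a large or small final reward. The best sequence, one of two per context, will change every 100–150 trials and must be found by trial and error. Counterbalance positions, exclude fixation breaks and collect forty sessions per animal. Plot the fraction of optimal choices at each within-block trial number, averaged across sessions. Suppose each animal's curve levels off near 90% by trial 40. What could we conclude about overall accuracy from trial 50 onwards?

Each point on the curve is the proportion of optimal choices at that trial number, so accuracy over a range of trials is just the mean of those points, weighted by how many trials contribute to each.

A monkey might discover the best sequence abruptly, at trial 10 in one block and trial 35 in another, and averaging those jumps would give a smooth rise that no single block shows. That would matter for a claim that learning is gradual, but it does not bias the proportion correct at any trial number. By trial 50, the rise is over whichever way it arose, and any blocks still unsolved are already counted in the 90%. Forty sessions per animal should estimate this level well, and blocks of 100–150 trials leave about 50–100 trials on the plateau.

We could conclude that, from trial 50 to the end of the block, each monkey chooses optimally on about 90% of completed trials, averaged across sessions.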